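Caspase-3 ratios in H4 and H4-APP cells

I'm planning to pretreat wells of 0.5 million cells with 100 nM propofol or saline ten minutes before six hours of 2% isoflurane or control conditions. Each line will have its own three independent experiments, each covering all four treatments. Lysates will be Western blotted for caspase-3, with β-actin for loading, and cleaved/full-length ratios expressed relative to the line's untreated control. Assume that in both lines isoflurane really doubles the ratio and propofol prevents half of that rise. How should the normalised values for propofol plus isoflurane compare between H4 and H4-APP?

Let's call a line's untreated ratio b. Isoflurane takes it to 2b, and propofol removes half of the rise, leaving 1.5b. When we divide by that line's own control, b disappears, even if H4-APP starts with more cleavage.

Now suppose we found a difference between the lines although actin looked perfect. What could we have missed? Separate experiments could have different transfer efficiencies or exposures, but these scale the ratios by a common factor that cancels when all four treatments share a blot. Actin also cannot reveal a saturated full-length band or a cleaved band lost in background. That could distort one line more, but it would have to be substantial: even an uncorrected background equal to the control cleaved signal only moves 1.5 to 1.25. Nothing here suggests such a problem, and background subtraction with exposures in the linear range handles it.

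We should therefore expect about 1.5 for propofol plus isoflurane in both H4 and H4-APP, against 2.0 for isoflurane alone, with only experimental scatter between them. That means equal proportional protection, while the absolute amount of cleavage may still differ between the lines.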